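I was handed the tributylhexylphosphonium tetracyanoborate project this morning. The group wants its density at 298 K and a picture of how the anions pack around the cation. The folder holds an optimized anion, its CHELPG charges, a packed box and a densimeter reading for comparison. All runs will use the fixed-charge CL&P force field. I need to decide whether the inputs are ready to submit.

A hasty review would reject these charges just because they are CHELPG charges on tetracyanoborate. When does that combination actually cause trouble? It does so once Drude particles are added for CL&Pol, where the anions can clump and diffusion can drop severalfold. The suspected reason is that induced dipoles magnify errors in the poorly determined boron and carbon charges. For that kind of job I would switch to atomic dipole moment corrected Hirshfeld charges and restrict Lennard-Jones scaling to cation–anion pairs.

My runs use fixed charges throughout, though. There are no induced dipoles to magnify anything, and CHELPG gives reasonable behavior in the nonpolarizable liquid. The Lennard-Jones scaling belongs to the polarizable conversion, so it does not come up either.

I will keep the supplied charges, confirm that equivalent atoms match and that the anion sums to −1, and equilibrate at constant pressure. Then I will average the density, compare it with the densimeter reading, and calculate the cation–anion radial distribution functions. The job can go in today.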